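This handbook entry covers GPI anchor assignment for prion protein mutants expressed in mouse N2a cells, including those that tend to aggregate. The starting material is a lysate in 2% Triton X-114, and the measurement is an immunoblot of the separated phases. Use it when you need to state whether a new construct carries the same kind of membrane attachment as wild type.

Some anchored, aggregation-prone prion mutants leave a sizeable aqueous pool in N2a lysates, unlike wild type. A divided signal therefore calls for an enzyme test.

1. Treat 120 µL of lysate with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature, so that nearly all the mutant will enter detergent.
2. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer, separate at 37°C, and discard the aqueous phase. Never skip this separation. Digestion fails in the diluted mixture, probably because its 0.5 M guanidine inhibits the enzyme.
3. Clear the roughly 50 µL detergent phase on ice with 550 µL of 0.1% buffer to restore a single phase.
4. Incubate paired samples with and without 8 U phosphatidylinositol-specific phospholipase C (PIPLC) for 2.5 hours at room temperature to test for a cleavable anchor.
5. Separate and blot, including an endogenous anchored protein to confirm digestion.

Record an anchor wherever the detergent signal falls specifically with PIPLC.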